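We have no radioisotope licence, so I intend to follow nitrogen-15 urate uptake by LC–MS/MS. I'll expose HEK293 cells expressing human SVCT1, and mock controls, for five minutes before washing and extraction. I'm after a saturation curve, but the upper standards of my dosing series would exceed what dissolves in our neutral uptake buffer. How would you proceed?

Try pH 10. It dissolves millimolar urate, and despite the dianion, SVCT1 in these cells can maintain its five-minute tracer uptake, however you detect it.

First compare mock-corrected uptake of 10 µM label at pH 7.4 and 10, with sodium equalised. If rates match, pH holds and cells remain intact, dose up to 1.5 mM in Krebs–Ringer with 20 mM CAPS, pH 10. Verify linearity with time and fit v = Vmax × S/(Km + S). Present these loosely constrained constants as pH 10 values, since Km may have moved. Otherwise, report v/S at pH 7.4.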